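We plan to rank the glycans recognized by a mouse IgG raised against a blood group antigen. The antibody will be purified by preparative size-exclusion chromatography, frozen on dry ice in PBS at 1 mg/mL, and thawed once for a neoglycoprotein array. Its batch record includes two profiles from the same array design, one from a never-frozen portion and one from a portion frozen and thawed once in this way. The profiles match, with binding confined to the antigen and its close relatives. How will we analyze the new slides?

A hasty verdict that this antibody is unreliable because it was frozen would throw away sound data. Freezing IgG in plain PBS can create false, selective-looking signals on neoglycoprotein arrays, and they grow with repeated thawing even while an analytical size-exclusion trace looks normal. That is why untested antibodies should receive trehalose or bovine serum albumin before freezing.

For this batch, the deciding comparison is already on file. The never-frozen portion is clean, and freezing adds nothing to its profile. The planned work uses the same buffer, freezing method, number of thaws and array design, so plain freezing suits this antibody.

We will thaw the sample once and run the standard binding protocol. For each spot, we will subtract local background from the fluorescence, then average the replicates for each glycan. We will rank the glycans by that average at a common antibody concentration and compare the antigen with its relatives. The resulting ranking will be reported as the antibody's binding profile, with sample handling unchanged and no further controls added.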